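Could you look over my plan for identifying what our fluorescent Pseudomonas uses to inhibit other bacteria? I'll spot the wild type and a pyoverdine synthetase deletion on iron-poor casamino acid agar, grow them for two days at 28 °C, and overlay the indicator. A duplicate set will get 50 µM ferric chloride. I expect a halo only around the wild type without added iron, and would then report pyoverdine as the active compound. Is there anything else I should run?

Yes, test purified pyoverdine at the level your strain produces. Deletion and iron both silence one pathway, and can remove a halo that pyoverdine alone cannot make. The likely reason is that another antimicrobial depends on that pathway.

1. Load filtered, iron-poor casamino acid supernatant onto C18 that you have activated with methanol and rinsed with water. Wash with water, elute with 70% acetonitrile, remove the solvent and check purity by HPLC.
2. Using your original agar and indicator, apply it alone and beside the deletion strain. Include iron-loaded pyoverdine and a solvent blank.
3. Credit iron sequestration if it matches the halo alone and iron loading abolishes that. Activity only beside the mutant calls for investigating growth rescue, signalling and synergy.
4. Should it fall short, extract both strains' supernatants with 0.4 volumes of ethyl acetate. Run reversed-phase HPLC with a hold at 100% acetonitrile, since activity may elute only there. Assay every fraction and the aqueous phase.

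Until a purified compound reproduces the halo at a realistic dose, write that inhibition requires the synthetase gene and low iron.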